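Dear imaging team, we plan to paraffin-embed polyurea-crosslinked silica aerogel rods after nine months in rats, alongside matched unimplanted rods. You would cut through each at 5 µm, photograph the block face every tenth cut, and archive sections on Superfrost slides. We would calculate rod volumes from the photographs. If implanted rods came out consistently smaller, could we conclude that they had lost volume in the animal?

Processing shrinkage is the obvious objection, but your unimplanted rods provide that comparison. What catches our eye is the thin slice resting on glass, since poorly anchored layers can wash away and pass for destroyed material.

That requires a weak attachment and a liquid to disturb it before measurement. Both are present when this aerogel is stained on Superfrost, which it readily leaves, and that is why stained sections belong on egg albumin-coated glass. Your photographs, however, show material still embedded in the block, with no slide or staining bath involved.

So yes, a consistent difference would support volume loss in the animal, although it would not distinguish resorption from compression. We will proceed as requested, with ordinary Superfrost slides. Sum the photographed areas, multiply by the 50 µm spacing, and compare the groups.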